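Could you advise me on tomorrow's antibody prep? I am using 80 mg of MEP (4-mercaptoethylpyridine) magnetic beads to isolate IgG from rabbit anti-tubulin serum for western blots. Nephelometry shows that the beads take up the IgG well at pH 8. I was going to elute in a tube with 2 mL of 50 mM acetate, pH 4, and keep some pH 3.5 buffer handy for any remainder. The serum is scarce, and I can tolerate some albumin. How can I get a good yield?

Elute for ten minutes in 4 mL of 0.5 M acetate, pH 4, with thorough mixing. This thins the beads to 20 mg/mL, where the stronger buffer should recover about three quarters of the bound IgG, at some cost in purity. With 50 mM, you could get less than a fifth, and your more acidic backup is unlikely to rescue it. Resist shrinking the volume, as denser beads retain more antibody. Findings elsewhere are inconsistent, so try both strengths on small portions first, measuring IgG by nephelometry and checking albumin on a gel.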